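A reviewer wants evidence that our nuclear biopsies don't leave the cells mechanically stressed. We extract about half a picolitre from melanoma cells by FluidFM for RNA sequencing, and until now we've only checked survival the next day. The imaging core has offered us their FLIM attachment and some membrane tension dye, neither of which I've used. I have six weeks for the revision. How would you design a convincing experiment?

I'd follow the same cells before and after biopsy and test whether tension returns to baseline. Half a picolitre is a substantial fraction of a nucleus, so expect a transient change.

1. Ask which dye it is. ER Flipper-TR reports on the ER and nuclear envelope, whereas standard Flipper-TR mainly labels the plasma membrane. Start at 1 µM for 15 to 30 minutes, with 485 nm excitation and 600/50 detection.
2. Compare untouched cells, insertion without extraction, and full biopsy, using your manuscript's probe and settings. Include osmotic shock to prove you can detect a change.
3. Image at baseline, just before and after withdrawal, and at 5, 15, 30 and 60 minutes, plus a freshly stained set at 24 hours. Hold temperature constant, since it affects lifetime. If your probe is pyramidal, lifetime may rise further on withdrawal, probably from added tension. Insertion without extraction will show whether this happens in your cells and how long it lasts.
4. Aim for 15 to 20 cells per group across three independent days. Set an equivalence margin beforehand and report confidence intervals, because a nonsignificant difference doesn't demonstrate recovery.
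5. Check nuclear size, NLS-GFP retention and γH2AX in parallel dishes, since Flipper also senses lipid composition.

Allow two weeks for piloting with the core, three for experiments and one for writing. Ask now whether the attachment fits your FluidFM microscope. If it doesn't, relocate cells on gridded dishes and limit your claim to the absence of lasting stress.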